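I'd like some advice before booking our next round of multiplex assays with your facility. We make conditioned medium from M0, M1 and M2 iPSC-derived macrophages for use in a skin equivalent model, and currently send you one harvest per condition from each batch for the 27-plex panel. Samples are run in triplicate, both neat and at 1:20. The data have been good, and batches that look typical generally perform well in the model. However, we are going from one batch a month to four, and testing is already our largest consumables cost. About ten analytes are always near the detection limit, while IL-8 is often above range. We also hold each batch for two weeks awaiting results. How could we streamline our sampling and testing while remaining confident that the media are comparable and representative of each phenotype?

I'd move to a small release panel for every batch and keep the 27-plex for periodic checks.

1. Choose five or six analytes from your existing data that separate the phenotypes and track performance. TNF, IL-6, CXCL10, IL-10 and IL-1Ra are reasonable candidates. Consider adding CCL17 or CCL18 by ELISA, since the standard panel covers M2 poorly, and disregard cytokines you add yourselves.
2. Drop the ten near the detection limit. If IL-8 matters, measure it separately, trying 1:100 and 1:500.
3. Run duplicates at one dilution per phenotype, provided past replicate CVs are below about 15%. This cuts 18 wells per batch to six.
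4. Set acceptance ranges from batches that worked, provisionally the mean ±2 SD of log concentrations, and check that they flag any poor performers. Run both schemes on three or four batches before switching.
5. Release batches using two or three of those markers by in-house ELISA, which takes a day or two, then submit frozen samples together monthly. Include the same aliquoted reference pool on every plate to reveal assay drift.

Keep cell density, medium volume and collection time fixed so that one harvest stays representative. Use the full panel quarterly and after changes of iPSC line or key reagent lots, and test borderline batches in the skin model. If your experiments don't need independent batches, pooling those that pass will improve consistency further.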